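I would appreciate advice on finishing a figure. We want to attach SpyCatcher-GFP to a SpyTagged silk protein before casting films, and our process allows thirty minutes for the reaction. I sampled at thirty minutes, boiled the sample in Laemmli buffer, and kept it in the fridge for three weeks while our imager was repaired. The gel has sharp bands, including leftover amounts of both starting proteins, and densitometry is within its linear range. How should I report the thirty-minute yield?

Report this value only as an upper bound, and repeat the reaction. Both partners sat together for three weeks, and coupling can apparently continue after boiling in SDS, possibly because some SpyCatcher refolds. Sharp bands cannot tell you when the conjugate formed. Set up the gel first, add SDS buffer at thirty minutes, heat at 95 °C for five minutes, and run immediately beside equally loaded unreacted silk protein. Report the fractional loss of the unshifted band. Evidence on the size of the storage effect is thin, but keeping a second aliquot for three weeks would test it in your hands.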